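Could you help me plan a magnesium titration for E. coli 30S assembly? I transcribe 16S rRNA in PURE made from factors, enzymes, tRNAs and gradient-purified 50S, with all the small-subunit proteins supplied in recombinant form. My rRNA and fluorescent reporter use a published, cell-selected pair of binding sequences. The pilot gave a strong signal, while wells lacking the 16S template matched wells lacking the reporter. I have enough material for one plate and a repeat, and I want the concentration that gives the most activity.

You can run an ordinary titration with your present constructs.

Reporter choice needs extra care when native 30S share the reaction, for example to synthesize a ribosomal protein. They may read a supposedly orthogonal Shine–Dalgarno site and obscure the weaker activity of new subunits. Experience differs among labs, so anyone using such a mixture should measure that leak locally. Your recipe contains no added native 30S, and your pilot shows no signal from carryover. Redesigning the pair could cost brightness and would gain you nothing.

1. Prepare one master mix, using a single batch of 50S and ribosomal proteins, including bS1. Keep both templates at their pilot concentrations.

2. Choose about six magnesium concentrations spanning the pilot value. Hold the nucleotides constant, since they bind magnesium.

3. At each concentration, set up three complete reactions and a blank without the 16S template. Include wells without reporter DNA to establish the background of the mixture.

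4. Distribute the conditions across the plate, seal it, and record fluorescence for four hours at 37 °C. Use one gain setting that keeps the brightest wells on scale.

5. At each time point, calculate net signal as complete-reaction fluorescence minus the matching blank. Check that the blanks stay at background.

6. Plot the mean four-hour net signal and its spread against magnesium. Inspect the time courses too, because a long lag and a slow rate can give the same endpoint.

7. Use the second plate to repeat the best region with finer spacing, or to extend the range if the maximum lies at an edge. Choose a concentration that performs well on both plates.

Report this as the optimum for the coupled reaction, since magnesium affects transcription and translation as well as assembly. You can attribute the net fluorescence to subunits built in the well.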